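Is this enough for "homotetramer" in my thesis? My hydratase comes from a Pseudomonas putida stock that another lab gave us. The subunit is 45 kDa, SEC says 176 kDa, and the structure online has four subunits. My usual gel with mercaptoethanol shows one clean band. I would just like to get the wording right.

Not yet. SEC responds to shape and dilution, so a hexamer can give a convincing ratio of four and match the structure by coincidence. Check your clone's sequence against the crystallised protein, because one strain-specific cysteine can change the assembly. Your mercaptoethanol would hide disulfide-linked dimers, so add a non-reducing lane. Then measure mass directly by mass photometry or native mass spectrometry at several concentrations, with and without DTT if linked dimers appear. Report those conditions alongside the result. Meanwhile, write "apparent mass 176 kDa, provisionally tetrameric".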